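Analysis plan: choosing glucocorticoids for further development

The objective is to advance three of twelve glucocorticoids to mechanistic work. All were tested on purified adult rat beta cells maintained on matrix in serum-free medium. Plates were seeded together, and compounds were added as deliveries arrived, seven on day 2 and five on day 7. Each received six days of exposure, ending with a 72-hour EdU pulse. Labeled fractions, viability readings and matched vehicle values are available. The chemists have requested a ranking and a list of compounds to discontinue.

A single ranking of all twelve could discard active compounds because they were delivered late. In this culture system, the proliferative response to glucocorticoids can disappear by day 6 with viability intact. Dividing by vehicle values cannot recover a response the cells were unable to make.

1. Each result will be annotated with culture age at first dose. The seven day 2 compounds will be ranked provisionally.
2. Negatives among the other five will be entered as "inconclusive, first dosed on day 7" and kept off the discontinuation list. Extra replicates on that schedule would not resolve them.
3. Those five will be retested beside the provisional leaders on fresh cells, all starting on day 1, with vehicle and 1 µM methylprednisolone controls. Medium and compounds will be renewed every three days, with 10 µM EdU on days 9–12. Sustained exposure keeps recruiting cells over this period.
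4. Selection will require both increased labeling and live counts above vehicle and day 1 baseline, since labeling alone does not prove expansion.

Because evidence for the window is limited, methylprednisolone will also be started on days 1 and 7 with equal exposure, equal labeling and age-matched vehicles.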